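Bright enteroblasts sit beside blank stem cells in fly guts stained for the standard Notch signalling reporter. Yet I read that both cell types signal. The stem cells do so weakly, and it takes a more sensitive reporter to show it.

Long pieces of rat lymph vessel also seem unresponsive, contracting steadily under pressure gradients that quieten short pieces. Their resistance probably keeps flow too gentle to trigger relaxation. Both tests suit the easy case and overlook the harder one.

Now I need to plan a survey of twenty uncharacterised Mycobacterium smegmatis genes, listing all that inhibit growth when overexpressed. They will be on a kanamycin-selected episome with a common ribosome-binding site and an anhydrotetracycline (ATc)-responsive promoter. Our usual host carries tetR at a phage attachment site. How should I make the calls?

I too could end up with a test that only strong responders pass, everything below threshold looking alike. Genes that inhibit at low protein levels are my enteroblasts and short vessels. Those needing plenty could vanish from the list.

As with the reporter, I need a second assay. ATc doesn't always release TetR completely, even at higher doses or with less repressor. Besides spotting on 0 to 50 ng/mL ATc, I'll electroporate every plasmid into one batch of TetR-free cells, verifying the DNA in the uninduced usual host. Inhibitors should fall at least a thousandfold below empty vector, and the rest only up to about twelvefold. Any gene with a reproducible hundredfold drop, or reproducible inhibition on ATc, goes on my list.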